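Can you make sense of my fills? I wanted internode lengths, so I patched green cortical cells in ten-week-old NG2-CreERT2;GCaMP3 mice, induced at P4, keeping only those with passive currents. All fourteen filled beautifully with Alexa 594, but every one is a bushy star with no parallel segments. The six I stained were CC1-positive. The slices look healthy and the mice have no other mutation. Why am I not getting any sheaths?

You are most likely filling premyelinating oligodendrocytes, which are bushy and already passive and CC1-positive. GCaMP3 appears to fade with maturation in this line, so choosing green cells tends to miss myelinating ones, even in adults. Protoplasmic astrocytes are less likely, but also look bushy, are passive and can stain with CC1.

To confirm, stain your fills for Sox10, Sox9 and MBP. I expect Sox10-positive, Sox9-negative cells with MBP-negative branches. Use thin confocal sections, and trust a negative only if neighbouring myelin stains at that depth. Look through your existing stacks for endfeet on blood vessels too, which would indicate astrocytes. Anti-GFP with MBP on spare sections should reveal labelled myelinating cells that you are missing live.

For the next cohort, add a reporter such as tdTomato and check that it stays bright in sheath-bearing cells. Waiting longer is unlikely to help. In your current mice, incubate slices in 1 µM SR101 for 20 minutes at 34°C and target small somata in deep layers under DIC, even if they aren't green, avoiding strongly red astrocytes. SR101 can reach oligodendrocytes too and overlaps with Alexa 594, so fill with Alexa 488 plus biocytin, and move on if no sheaths appear within ten minutes.

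If you only need internode lengths, sparse labelling with a membrane reporter such as mT/mG lets you trace them without patching.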